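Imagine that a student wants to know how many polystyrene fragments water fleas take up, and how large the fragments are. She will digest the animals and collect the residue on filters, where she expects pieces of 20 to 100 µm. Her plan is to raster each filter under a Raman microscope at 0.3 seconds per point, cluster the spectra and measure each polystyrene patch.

Why might her numbers be wrong?

With polylactide, fast clustered maps miss particles and give much less area than optical targeting. If weak spectra from short exposures are responsible, her polystyrene could be affected too, especially at fragment edges.

How else can she measure the fragments?

She should load the filter sparsely, hold it flat and take counts and outlines from a darkfield image in which her smallest fragment covers more than 50 pixels. She then collects about 20 seconds of signal near each particle's centre and matches it against a library. Unmatched particles are reported as unidentified, and on a crowded, dirty filter they can be the majority.

Which method should she use for the whole experiment?

Laboratories get different results, and her polymer may fare better, so she should apply both methods to a few uncrowded fields and overlay them. If the confirmed counts and outlines agree well enough for her uptake estimate, she keeps the raster. If fragments vanish, shrink or split, she switches to optical targeting.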